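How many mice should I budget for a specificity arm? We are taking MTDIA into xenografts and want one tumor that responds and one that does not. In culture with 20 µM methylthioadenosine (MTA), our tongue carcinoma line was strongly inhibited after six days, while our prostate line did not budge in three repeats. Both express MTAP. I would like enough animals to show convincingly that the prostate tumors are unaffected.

Hold off on the animal numbers, because you do not yet have a negative model. Prostate cells can ignore MTAP inhibition for six days and show a nanomolar IC50 by twelve. Extra MTAP production may buy them time, though that is unproven. Neither your repeats nor your tongue line tests whether you waited long enough, and weeks of dosing could inhibit your supposed negative tumors.

Run at least twelve days in culture first. Titrate widely upward from 1 nM at each of 0, 10 and 20 µM MTA, with MTA-only controls, and replace everything every other day. Count a sample every fourth day, moving the remainder to bigger flasks. After allowing for removed cells, find the dose that halves the count relative to its matching control. Keep going if that dose is still dropping.

If the curves remain flat to the end, size the arm using that model's tumor growth variability. Otherwise, choose another comparator. Evidence linking this timing to xenografts is thin, so confirm with a small pilot.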